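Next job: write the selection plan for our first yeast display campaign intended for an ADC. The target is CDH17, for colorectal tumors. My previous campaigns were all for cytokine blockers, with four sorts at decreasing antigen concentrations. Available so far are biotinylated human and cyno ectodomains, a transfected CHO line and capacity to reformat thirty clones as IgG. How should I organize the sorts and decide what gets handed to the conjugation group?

Select for epitope diversity and internalization, since the tightest binders may not deliver payload best.

- After magnetic enrichment, sort on 100 nM human CDH17, normalizing to display.
- Sort next on 100 nM cyno.
- Counterselect against streptavidin, a polyspecificity reagent and CDH16.
- Finish at 10 to 20 nM human with generous gates to retain moderate binders, then pan on transfected CHO after parental depletion.

Sequence every round, returning to earlier pools if diversity collapses. Reformat thirty across families, epitopes and affinities.

Test IgGs for binding, pH-sensitive dye uptake and killing with a toxin-linked secondary Fab. Obtain an endogenous CDH17-positive colorectal line and a negative control now, because overexpressing CHO flatters weak clones.

Hand over six to eight specific internalizers spanning several epitopes and affinities, including tens of nanomolar, with comparable cyno binding and over 95% monomer. Don't require selective killing: moderate binders can look no better than isotype in culture, yet may penetrate tumors better and circulate longer. Check that for CDH17 by comparing the conjugates in reduced-dose xenografts, following regrowth for six to seven weeks.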